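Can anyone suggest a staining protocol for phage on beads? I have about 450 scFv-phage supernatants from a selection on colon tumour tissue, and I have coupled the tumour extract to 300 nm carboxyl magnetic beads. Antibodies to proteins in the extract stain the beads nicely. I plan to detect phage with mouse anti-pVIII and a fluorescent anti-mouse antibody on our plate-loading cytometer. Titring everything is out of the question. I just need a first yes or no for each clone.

Put the anti-pVIII in while the phage supernatant is still on the beads. Do not even spin beforehand. Clearing out free phage seems tidier, but some always adhere nonspecifically, and staining those can turn a high producer into a false hit. Keeping the free phage tends to give a lower baseline that varies less with titre. They likely act as an antibody sink, though that remains a hypothesis.

For each well, leave 100 µL of supernatant with 40 µL of beads (roughly 200 ng protein) overnight at 4°C. Add the primary at 1 µg/mL and shake for an hour at room temperature. Now spin for 10 minutes at 8,000 × g, adapting this to your plates, and wash once with PBS. Apply secondary at around 4 µg/mL and collect 10,000 events.

Your provisional yes is a geometric mean at least twice the average for no-scFv phage across 10^8 to 10^10/mL. Expect a fair share of those hits to fail on tissue sections.

Experience with this is limited, so pilot those control dilutions with and without a first wash, ideally beside a known binder. Go with whichever baseline is flattest and tightest.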